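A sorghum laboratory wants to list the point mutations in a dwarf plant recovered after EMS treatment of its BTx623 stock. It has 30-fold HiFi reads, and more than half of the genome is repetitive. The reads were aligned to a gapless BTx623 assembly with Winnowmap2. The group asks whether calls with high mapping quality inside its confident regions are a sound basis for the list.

Mapping quality compares the placements a reference offers. It follows that a read whose source is missing can score highly on a related repeat and create false variants. In divergent plants, that risk justifies preferring minimap2 and filtering simulated reads by origin as a test.

Here, the mutant and reference are both BTx623, and EMS mainly changes single bases. Essentially every read therefore has a correct placement, and mapping quality keeps its usual meaning. Keep the Winnowmap2 alignments, call at ploidy 2, apply ordinary quality filters, and list the mutations.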